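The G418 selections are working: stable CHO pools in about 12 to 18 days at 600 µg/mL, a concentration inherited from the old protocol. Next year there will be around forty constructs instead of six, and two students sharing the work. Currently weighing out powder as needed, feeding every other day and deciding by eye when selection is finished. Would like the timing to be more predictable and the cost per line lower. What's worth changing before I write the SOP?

I'd change three things: use one batch of liquid stock, check the dose once, and define the endpoint. Your 12 to 18 days is normal for G418, so expect better consistency more than speed.

Buy one lot for the year and make 50 mg/mL active G418 in 100 mM HEPES, adjusted to about pH 7.3. Filter it and freeze aliquots at −20 °C. Correct for the potency on the certificate, and check whether the inherited 600 meant powder or active drug, since they can differ by about 30%.

Run a kill curve on parental cells at 0, 200, 400, 600, 800 and 1,000 µg/mL, at your selection density. Take the lowest dose that kills everything in 7 to 10 days, and repeat for each new lot.

Standardise cell number, DNA amount and passage range. Start selection 48 hours after transfection, splitting to about 20 to 25% confluence, because crowded cells die slowly. Six-well plates are usually enough if transfection is efficient. Feed Monday and Thursday, adding a change if debris is heavy or the medium yellows, and split before confluence. That cuts feeding by about 40%.

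Work in batches of six to eight constructs, each batch with an untransfected well and a GFP control carrying the same marker. Call selection finished when the untransfected well is dead and the pool is over 90% viable with steady growth across two passages. Then check expression, test for mycoplasma and freeze three to five vials. Half the selection dose is usually enough for maintenance. Have both students run the first batch together to expose ambiguities in the SOP.

If the vectors aren't built yet, consider puromycin, typically 5 to 10 µg/mL for CHO, which clears untransfected cells within a week. A piggyBac backbone is worthwhile if pools recover slowly or express unevenly. If they are built, stay with G418, as recloning would probably cost more than it saves.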